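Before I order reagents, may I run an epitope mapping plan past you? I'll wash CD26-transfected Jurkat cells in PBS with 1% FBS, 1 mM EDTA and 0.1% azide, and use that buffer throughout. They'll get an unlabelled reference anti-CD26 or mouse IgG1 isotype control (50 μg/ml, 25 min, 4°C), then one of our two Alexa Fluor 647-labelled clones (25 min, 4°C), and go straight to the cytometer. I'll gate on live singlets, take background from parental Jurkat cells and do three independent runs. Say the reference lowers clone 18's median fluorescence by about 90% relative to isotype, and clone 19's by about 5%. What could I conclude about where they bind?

The final signal depends on CD26 remaining at the surface, the reference occupying it, and the labelled clone finding whatever sites remain accessible.

The first possible loss is of CD26 itself, since antibody binding could trigger internalisation and mimic competition. That would have to remove about 90% of the surface protein to explain clone 18. Endocytosis is almost arrested at 4°C, and azide further discourages energy-dependent redistribution. More decisively, removing CD26 would lower staining by both clones, whereas clone 19 retains about 95% of its signal. Internalisation or shedding therefore cannot account for the pattern.

Next, the reference could dissociate and be replaced during the second incubation, hiding competition with clone 19. However, 50 μg/ml is roughly 330 nM IgG, normally well above saturation, and the incubation is short and cold. The strong block of clone 18 shows that the reference occupies most of the sites. Clone 19 would have to displace nearly all of it within 25 minutes, which is unlikely.

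At the cytometer, the median includes background as well as specific binding. A clone that barely recognised native CD26 would appear unblocked because it had little signal to lose. The parental Jurkat control already addresses this, as clone 19 should stain the transfectants well above that background. Direct labelling also means that the reference contributes no fluorescence of its own.

The plan is sound, and the result would support clone 18 binding an epitope that overlaps, or lies close to, that of the reference. Clone 19 would bind a distinct site that remains accessible with the reference attached, its 5% drop being effectively no block. As with any cross-blocking assay, steric hindrance or, less likely, a conformational change can produce competition, so the result assigns competition groups without establishing identical contact residues.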